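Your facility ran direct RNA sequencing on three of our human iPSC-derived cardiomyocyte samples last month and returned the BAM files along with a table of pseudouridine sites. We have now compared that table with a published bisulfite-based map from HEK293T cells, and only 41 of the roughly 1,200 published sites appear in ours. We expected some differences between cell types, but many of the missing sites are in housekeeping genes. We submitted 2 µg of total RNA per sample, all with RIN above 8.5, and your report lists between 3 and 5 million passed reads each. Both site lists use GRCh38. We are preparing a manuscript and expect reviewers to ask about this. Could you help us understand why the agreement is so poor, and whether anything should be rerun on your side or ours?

The likeliest explanation is that many published sites fall below our reporting thresholds. Bisulfite maps include many weakly modified sites that nanopore struggles to distinguish from background. Still, 3% overlap is low enough to check. Your RNA quality and yields look fine, so we would reanalyze before resequencing.

- To test thresholds, we can extract unfiltered modification fractions at all 1,200 positions, then compare sites with at least 30 to 50 reads and published levels above 20 to 30%.
- Coordinates may differ despite the shared assembly, because BED files are zero-based and bisulfite deletions are ambiguous within U runs. Try matching on the same strand within two bases first, since a jump in overlap would reveal this in minutes.
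- Coverage may be thinner than the totals suggest, because mitochondrial and sarcomeric transcripts take many cardiomyocyte reads. Pooling the three samples would help.
- Strong, well-covered sites that remain absent may reflect cell type, caller blind spots or published false positives.

Please send us the published table with its modification levels. If strong sites stay missing, sequencing HEK293T RNA through our pipeline would separate method from biology. For reviewers, report overlap among adequately covered sites, grouped by published level, and validate a few key sites by targeted bisulfite sequencing of your own RNA.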